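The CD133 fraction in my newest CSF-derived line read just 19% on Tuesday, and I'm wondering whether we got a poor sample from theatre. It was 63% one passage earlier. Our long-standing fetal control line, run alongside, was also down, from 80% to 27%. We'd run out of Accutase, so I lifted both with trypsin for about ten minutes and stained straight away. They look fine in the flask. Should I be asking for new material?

No, I wouldn't ask for new material. Your fetal control fell by almost the same proportion, which points to Tuesday's preparation. The likeliest cause is the ten minutes in trypsin, which can cleave surface proteins and reduce CD133 antibody binding, with no recovery time before staining.

Repeat the measurement like this:

- Give both lines two or three days after replating, and harvest at about 70 to 80% confluence.
- Lift with Accutase for 3 to 5 minutes at 37°C. If it hasn't arrived, use calcium and magnesium free PBS with 0.5 to 2 mM EDTA for 5 to 10 minutes, and pipette gently.
- Stain cold with the same antibody clone and amount as before, including a viability dye and your usual negative control.
- Lift a spare well of the fetal line with trypsin for ten minutes and run it alongside, which tests the explanation directly.

If the gently lifted cells return to around 63% and 80% while the trypsin sample stays low, you have your answer. Mark Tuesday's readings as a detachment artefact and keep the harvest method fixed from now on.

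If both lines remain low, check the antibody vial or lot, cytometer settings and gates, then anything the cultures share, such as medium and growth factors. Only if the control recovers and the new line doesn't would I suspect the line itself. Even then, check SOX2 and thaw an earlier vial if you have one before approaching theatre, since 63% a passage ago suggests the sample was good.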